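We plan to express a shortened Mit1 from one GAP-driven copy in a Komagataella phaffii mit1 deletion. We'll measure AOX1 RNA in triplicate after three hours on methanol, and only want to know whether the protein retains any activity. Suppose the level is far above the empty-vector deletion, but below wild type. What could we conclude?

Best answer: You have put a normally induced regulator under a constitutive promoter, which can leave it undersupplied just when it is needed. Even full-length Mit1, supplied solely by one GAP-driven copy, gives low AOX1 expression and slow methanol growth. That misleads people whose conclusion depends on matching wild type.

Yours depends only on exceeding the deletion. Undersupply may well shrink your signal, but it cannot make an inactive protein raise AOX1 above the empty-vector control. The gap below wild type could reflect either supply or the truncation, and your question doesn't require you to decide which.

Run it as designed. With that result, you could conclude that the shortened protein retains activity.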